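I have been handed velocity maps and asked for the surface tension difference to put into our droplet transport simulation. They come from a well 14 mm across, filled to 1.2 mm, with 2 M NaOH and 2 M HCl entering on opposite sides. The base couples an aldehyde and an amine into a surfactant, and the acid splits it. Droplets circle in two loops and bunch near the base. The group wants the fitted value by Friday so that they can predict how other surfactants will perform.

I could invert U = Δγh/(4μL), with surface speed U, depth h, viscosity μ and width L. But that would assign all the motion to surface tension, and these feeds may turn the loops themselves. Their densities differ by about 50 kg/m³, so Δρgh³/(48μL) gives roughly 1 mm/s before dilution. My fitted Δγ might be buoyancy in disguise, and every prediction for another surfactant would inherit the error.

Before fitting, I need a run without aldehyde and a run without amine, with depth and both feeds unchanged. I will average each velocity map over two minutes and log bunching separately. If the loops persist and the bunching stops, the simulation needs a feed-driven circulation, with the surfactant controlling aggregation. Only a reproducible speed change relative to those controls would support adding a surfactant stress. Tensiometry on separate solutions gives me just an upper bound.

I cannot yet call the background flow buoyant, because neutralisation heat and salt gradients remain. I will reverse the density contrast with an additive of little surface activity and see whether the flow weakens or reverses.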